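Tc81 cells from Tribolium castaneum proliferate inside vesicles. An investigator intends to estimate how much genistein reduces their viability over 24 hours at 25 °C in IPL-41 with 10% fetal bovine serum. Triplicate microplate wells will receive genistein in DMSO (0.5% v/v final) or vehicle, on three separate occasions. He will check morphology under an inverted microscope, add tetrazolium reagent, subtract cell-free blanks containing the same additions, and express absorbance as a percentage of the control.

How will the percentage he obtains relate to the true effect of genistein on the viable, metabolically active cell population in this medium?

Let's start with what the number measures. We are dividing the tetrazolium reduction in treated wells by that in vehicle wells, so we need to ask what could shift that ratio apart from a change in active cells.

First we have the DMSO, which could injure cells or loosen their vesicles. At 0.5% for 24 hours it is generally tolerated by cultured insect cells, and both groups receive the same amount, so any modest effect of its own divides out. To mislead us, it would have to cripple the controls or strongly sensitise the cells to genistein. Neither is likely at this concentration, and collapsed control vesicles would show under the microscope.

Next we can ask whether genistein makes colour by itself, as some polyphenols do. It is a comparatively weak reductant, and the blanks contain the same genistein, medium and reagent, so direct reduction is subtracted.

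Finally, we should consider signal per cell. Genistein can arrest division and leave larger cells that each reduce more dye, while damaged vesicles might admit reagent more readily. Either would make us underestimate the loss. To hide a true halving, however, the survivors would need to double their signal. One day at 25 °C allows limited time for arrested cells to accumulate and enlarge, and small reagents have the whole incubation to reach cells within vesicles. We would expect a modest shift at most, mainly relevant to a marginal effect.

So we can expect his percentage to track the viable, metabolically active population reasonably well. A reading of 60% means roughly 40% less of that activity than in vehicle controls after 24 hours. It combines cell death, slowed proliferation and any metabolic suppression, and it applies to the nominal genistein dose in this medium with 10% serum. The plan is suitable as it stands.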